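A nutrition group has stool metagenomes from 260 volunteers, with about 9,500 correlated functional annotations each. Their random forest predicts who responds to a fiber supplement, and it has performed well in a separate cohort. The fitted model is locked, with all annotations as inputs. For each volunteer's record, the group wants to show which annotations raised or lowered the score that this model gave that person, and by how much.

Correlated annotations cause trouble when features are cut at a knee in several training splits and only the common survivors are kept. Credit moves between related features at each refit, and one miss eliminates a feature. There, Gini importance averaged over about 20 forests tends to give more reproducible lists than SHAP, although results vary among labs and should be checked on identical splits. Repeated pruning can also shed informative features when classes separate easily.

Here the model is locked with all its inputs. Nothing is refitted, pruned or intersected, so ordinary SHAP is appropriate.

To derive it, note that a volunteer's score f(x) is a fixed function of their M measured abundances. Let v(S) be the expected score when annotations in a set S take that person's values and the others come from background samples. Revealing annotation j changes the expectation by v(S ∪ {j}) − v(S). This depends on what was revealed before, so average over all orders:

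φⱼ = Σ [|S|!(M − |S| − 1)!/M!] × [v(S ∪ {j}) − v(S)],

where the sum covers all sets excluding j. In every order, the changes add up to f(x) minus the mean background score, so the φ values do too.

1. Draw a representative background of about 100 training samples, and use it for everyone.
2. Run interventional TreeSHAP on the locked forest, explaining the predicted probability of response.
3. Verify that the baseline plus each volunteer's contributions equals their score.
4. Report the largest positive and negative contributions with their abundances, and combine the remainder into one term.
5. State that these values describe this model's calculation and do not establish biological causes.

Gini importance supplies only one unsigned number per annotation for the whole forest, so it could not provide these individual explanations.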